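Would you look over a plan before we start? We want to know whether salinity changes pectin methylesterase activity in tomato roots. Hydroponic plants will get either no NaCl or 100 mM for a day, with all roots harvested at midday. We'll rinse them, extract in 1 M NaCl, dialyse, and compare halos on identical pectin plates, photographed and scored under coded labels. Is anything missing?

Halo edges are notoriously subjective, but coded scoring keeps that from favouring either group. Consider instead that your treatment is a dissolved substance, and your preparation makes its concentration the same in every sample. An enzyme that responds moment by moment to a solute keeps no record of earlier exposure. Both sets of root enzyme will be flooded with salt, dialysed and placed in one gel, so a real difference in the roots could read as none.

In Arabidopsis, salt appears to stimulate existing pectin methylesterase while extractable activity stays level. For tomato that is only a suspicion, but you can test it. Switch to extraction in 500 mM KCl, then run at least three independent extracts on gels both with and without 100 mM added NaCl, including boiled controls. Direct activation should give the same extract a larger halo on the salted gel. Also probe wall pectin from both sets of roots with the antibody 2F4. If de-esterification increases in the plant, treated roots should give the stronger signal.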